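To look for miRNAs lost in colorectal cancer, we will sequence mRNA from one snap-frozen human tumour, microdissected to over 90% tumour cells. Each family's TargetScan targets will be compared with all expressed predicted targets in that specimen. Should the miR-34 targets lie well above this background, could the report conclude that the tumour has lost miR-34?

Dilution by stroma would usually be the first objection, but microdissection keeps it small.

Notice, however, that a claim of release from control would rest on comparing different things at one moment. One group can exceed another without ever having risen, and removing a restraint that was already negligible lifts nothing.

The miR-34 targets might sit just as high in healthy colon. Raised sets tend to carry long, GC-poor 3′UTRs, so gene properties may be involved, while many families with unshifted targets are probably too scarce to repress anyway. The report could therefore announce a loss where nothing has changed.

A single profile is informative only downwards. Lowered targets point to an abundant miRNA, whereas raised and unshifted targets go with similar abundance. Evidence of loss requires the same targets to rise between conditions, so amend the protocol:

1. Record a raised set in the tumour alone as "no detected repression".
2. Compare its 3′UTR length and GC content with those of unshifted sets.
3. Profile matched normal epithelium, and test whether miR-34 targets rise from normal to tumour more than other targets do.
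4. Measure miR-34 in both samples by RT-PCR.
5. Before claiming relief from repression, inhibit miR-34 in colon cells that express it, and check that its signature selectively disappears relative to controls.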